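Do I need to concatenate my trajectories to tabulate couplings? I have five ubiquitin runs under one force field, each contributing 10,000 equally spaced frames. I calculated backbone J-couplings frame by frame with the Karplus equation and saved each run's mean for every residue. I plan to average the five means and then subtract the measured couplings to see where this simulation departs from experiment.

Best answer: Average the five means and then subtract experiment, just as you planned. Trouble arises when runs are scored before being combined, as with per-run NOE violations, or when distances needing inverse-power averaging are averaged arithmetically. Runs that visit different conformations can then look worse than their joint ensemble.

You saved the couplings themselves, which average linearly, and every run contributes equally many frames. Your mean of means, J = (J1 + J2 + J3 + J4 + J5)/5, is therefore exactly what concatenation would give. Go ahead and make your table.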